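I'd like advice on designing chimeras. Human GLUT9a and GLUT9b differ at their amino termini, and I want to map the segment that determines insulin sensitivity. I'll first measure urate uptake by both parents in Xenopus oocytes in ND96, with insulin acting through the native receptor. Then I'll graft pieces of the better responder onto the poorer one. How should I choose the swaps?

Hold off on choosing a donor, because your better responder depends on the bath. ND96 will favor GLUT9b and show no stimulation of GLUT9a. In K⁺-free medium, insulin boosts GLUT9a about threefold and it becomes the leader by fold change. You could spend months trying to confer sensitivity on a protein that already has it.

Express both parents in ND96, then treat and assay in 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES (pH 7.4, roughly 25°C). Compare 1 μM insulin with no hormone, correcting each against water-injected oocytes. Run the same batch in ND96 alongside.

Tabulate basal uptake, the absolute rise and the fold rise. Without K⁺, GLUT9a's baseline is only a little over a third of GLUT9b's, so a swap that merely changes basal transport could pass for altered sensitivity if you score ratios alone.

Then build reciprocal swaps, starting with halves of the differing region. Put each new chimera through both buffers, and subdivide the segments that change the response once baseline differences are accounted for.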